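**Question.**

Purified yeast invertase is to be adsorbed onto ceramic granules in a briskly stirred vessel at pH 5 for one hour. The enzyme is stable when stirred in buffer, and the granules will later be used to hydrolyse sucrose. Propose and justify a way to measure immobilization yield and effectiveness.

**Model answer.** Uptake will be estimated by subtraction, which sweeps every overlooked loss into the result. Hydration scored as intake minus urine, for example, wrongly credits the body with water passed in stool.

Subtracting activities would similarly credit the granules with any enzyme inactivated in the liquid, raising yield and lowering effectiveness. Agitated carriers can cause such inactivation, and stability in buffer does not exclude it. Whether these granules do so must be tested.

I would measure protein and activity initially and in the final supernatant plus rinses, with a granule-treated buffer blank and a check for precipitate. Reduced specific activity would reveal inactivation. Since the enzyme is pure, I would calculate yield as protein removed over protein offered, and effectiveness as rinsed-granule activity over (protein removed × initial specific activity).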